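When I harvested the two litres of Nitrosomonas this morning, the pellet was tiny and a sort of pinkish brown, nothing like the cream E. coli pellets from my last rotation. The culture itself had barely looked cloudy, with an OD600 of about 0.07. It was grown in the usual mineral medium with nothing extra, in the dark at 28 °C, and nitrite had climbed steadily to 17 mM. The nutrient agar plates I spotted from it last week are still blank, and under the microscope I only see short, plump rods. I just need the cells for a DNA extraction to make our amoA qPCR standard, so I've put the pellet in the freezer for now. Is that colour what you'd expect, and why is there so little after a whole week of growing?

Yes, both the colour and the tiny pellet are what you'd expect. Nitrosomonas is packed with c-type cytochromes, including the haem-rich enzyme hydroxylamine oxidoreductase, and these make the pellet pink to reddish brown.

There is so little because ammonia oxidation yields little energy, and the cells spend much of it generating reducing power and fixing CO2. They double every 8 to 24 hours and turn over a lot of nitrogen for very little biomass, so an OD600 of 0.07 at 17 mM nitrite is a good harvest. The short, plump rods fit too, and the blank plates are reassuring, since Nitrosomonas won't grow on nutrient agar and many contaminants would.

The pellet is fine in the freezer and should give you far more DNA than you need. For the standard, I'd do the following:

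1. Extract about a tenth to a quarter of it with an ordinary Gram-negative genomic DNA kit, including RNase, and keep the rest as a backup. The whole pellet could overload a mini column.
2. Quantify the DNA with a fluorescent dye assay such as Qubit, because absorbance tends to overestimate it.
3. Convert mass to copies using your strain's genome size and amoA copy number. N. europaea has a 2.8 Mb genome with two copies, so 1 ng contains about 660,000 amoA copies.
4. Make a tenfold series from about a million down to ten copies per reaction, and run it in triplicate with no-template controls. Aim for 90 to 110% efficiency and, if you use SYBR Green, a single melt peak.

If you need higher copy numbers or don't know your strain's genome, use a purified amoA PCR product or a linearized plasmid carrying it, and handle it well away from your qPCR setup. Whichever you choose, freeze the concentrated stock in single-use aliquots in low-binding tubes and dilute it fresh for each run, because dilute DNA gets lost to tube walls.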